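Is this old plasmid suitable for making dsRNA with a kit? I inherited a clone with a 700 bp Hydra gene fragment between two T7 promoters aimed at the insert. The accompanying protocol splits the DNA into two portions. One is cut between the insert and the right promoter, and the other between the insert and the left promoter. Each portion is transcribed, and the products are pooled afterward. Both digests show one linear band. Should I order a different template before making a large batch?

You can keep this one, because of where you cut it.

A map like yours causes trouble when both promoters transcribe across the same target in one in vitro reaction. The yield is then several times lower than with outward-facing promoters that each have their own copy, probably because oncoming polymerases interfere. Your digests remove that arrangement. In each portion, one promoter still reads through the insert, while the other now sits at the far end of the linear DNA and points off its tip. It makes only a short scrap of RNA and cannot send a polymerase into the target.

Follow the ordinary two-strand procedure.

1. Digest both portions to completion, using enzymes that leave blunt ends or 5′ overhangs. Run uncut plasmid alongside to confirm that none remains.
2. Purify each linear template.
3. Set up a separate 20 µL pilot for each, using the kit's recommended amount of DNA, and incubate for about two hours at 37°C.
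4. Treat with DNase and purify with a method that removes free nucleotides and short RNAs.
5. Check each long transcript on a denaturing gel and estimate its concentration.
6. Mix equimolar amounts in annealing buffer, heat briefly to 95°C, and let the mixture cool slowly to room temperature.
7. Trim leftover single-stranded RNA with RNase T1 and purify again. Do not add this enzyme before annealing, because it would destroy both strands.
8. Read the absorbance and calculate dsRNA (µg) = A260 × 46.5 × dilution factor × volume (mL).
9. Run a native gel and estimate the fraction in the band near 700 bp. Multiply the yield by that fraction, and use the result to work out your batch volume.

If the pilot disappoints, look for RNase contamination, dirty template or unequal amounts of the two strands. The promoter layout gives you no reason to reclone.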